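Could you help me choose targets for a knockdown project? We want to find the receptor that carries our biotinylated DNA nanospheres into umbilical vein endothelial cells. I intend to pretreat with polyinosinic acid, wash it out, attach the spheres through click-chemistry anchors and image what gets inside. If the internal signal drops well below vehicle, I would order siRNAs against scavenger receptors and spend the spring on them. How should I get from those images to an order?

Most people would calculate the percentage drop in internal signal and order the siRNAs if it looked large. That could send you after an entry route you have no evidence for. In these cells, polyinosinic acid pretreatment lowers the spheres' surface signal too, and click anchors are no assurance against it. The reason is unknown, but any loss of binding would reduce uptake even with entry intact. Run this pilot before buying anything.

First, put cells in basal medium containing 400 µg/mL polyinosinic acid or vehicle for 30 minutes at 37 °C. Wash, install the anchors, wash, and supply spheres for another 30 minutes at 37 °C. Hold the buffer constant, as changing it alters binding and uptake.

Second, distinguish outside from inside. Wash, fix in 4% paraformaldehyde and wash once more. Apply streptavidin-AF488 for 30 minutes to mark surface spheres. Follow four PBS washes with 0.5% Triton-X for 15 minutes, then mark internal spheres with streptavidin-AF647 for 30 minutes. Dilute both conjugates in PBS containing 1% BSA.

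Third, count nuclei and outline the cells so that you have each signal per cell and per cell area. Refer each colour to the same colour in vehicle wells, because intensities cannot be compared across dyes. Missing or shrunken cells call for a repeat with a lower dose or gentler washing.

Fourth, let the surface result guide you. If it is steady or higher on healthy cells, reduced uptake supports your shortlist in the usual way. If it is lower, start by trying less anchor or fewer spheres on vehicle cells to reproduce that surface level, and compare uptake there.

In that case, order the siRNAs as entry candidates only if treated cells still internalise less at matched binding. Otherwise, treat the route as undetermined and hold the order.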